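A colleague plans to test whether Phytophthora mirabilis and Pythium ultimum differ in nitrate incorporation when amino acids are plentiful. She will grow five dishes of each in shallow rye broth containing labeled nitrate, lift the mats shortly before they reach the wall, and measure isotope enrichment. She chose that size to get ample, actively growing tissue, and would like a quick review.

Amino acids will not be plentiful at that size. These mats consume about half the free supply by 20% coverage and almost everything by 80%, despite continued growth. Older, depleted Ph. mirabilis incorporates much more nitrate, while Py. ultimum stays similar, so the comparison would mislead.

I recommend harvesting near 20%, around day three and day one respectively, and measuring free amino acids in each dish's deproteinized broth. Its advantage over size alone is unproven, but the assay checks her premise. She should aim for half the uninoculated level and replace overly depleted cultures.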